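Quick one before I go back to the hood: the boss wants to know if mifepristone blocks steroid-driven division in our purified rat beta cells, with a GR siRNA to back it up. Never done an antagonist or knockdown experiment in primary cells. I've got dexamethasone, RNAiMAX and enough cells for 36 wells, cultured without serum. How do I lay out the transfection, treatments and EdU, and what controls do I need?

Plan to get dexamethasone on by day 3 after plating. Without serum, these cells can lose their glucocorticoid response by day 6 while looking healthy, so a long attachment plus the usual 72-hour knockdown could leave you nothing to block.

Run the antagonist and knockdown side by side in triplicate. Use 12 untransfected wells for vehicle, 100 nM dexamethasone, 1 µM mifepristone and both together. Mifepristone alone matters because it can be a partial agonist. Use 18 for nontargeting siRNA and two separate rat GR (Nr3c1) siRNAs, each with and without dexamethasone. The last six, two per siRNA, are for checking knockdown.

Let the cells attach for one day, then transfect overnight without antibiotics, using 30 nM siRNA and about 0.3 µL RNAiMAX per 100 µL well. Leave BSA out during transfection if they tolerate it, then restore normal medium.

On day 3, at 48 hours, check knockdown by GR staining (protein can lag behind qPCR), aiming for 70% or better, and start all treatments. Add mifepristone an hour before dexamethasone, match solvent everywhere and refresh every two days. Treat for five or six days with 10 µM EdU for the last three, then score EdU in insulin-positive cells, plus total counts to catch toxicity.

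Dexamethasone must work in the nontargeting wells for the knockdown to be interpretable. Mifepristone also blocks progesterone receptors, so agreement with both siRNAs is what pins it on GR. If knockdown is poor, try 50 nM, transfecting at plating or adenoviral shRNA, still dosing by day 3. Repeat on two more isolations.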